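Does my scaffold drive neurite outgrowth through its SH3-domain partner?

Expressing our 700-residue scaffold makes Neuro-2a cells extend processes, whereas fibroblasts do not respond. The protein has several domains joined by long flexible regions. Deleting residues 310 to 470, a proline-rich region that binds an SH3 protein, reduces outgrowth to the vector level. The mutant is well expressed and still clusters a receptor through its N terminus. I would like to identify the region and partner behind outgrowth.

The usual move is to credit the missing region and its best-known ligand. The flaw is that cutting out so much can disable an untouched neighbor or send the protein to the wrong place. Normal expression and receptor clustering at a distant site exclude neither. Call the mutant inactive for outgrowth until you have done the following.

1. Using a single isoform, make nested N-terminal and C-terminal truncations and find the shortest one that induces outgrowth. If it lacks residues 310 to 470, they are not essential.

2. Walk through that interval and both flanks with back-to-back deletions of about 20 residues. Split any inactive ones further.

3. Express outgrowth as (mutant − empty vector)/(wild type − empty vector), all from the same experiment. Let variation among replicates tell you whether a low value differs from zero. Tag short fragments before comparing potency, as your antibody may miss them.

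4. Put the two maps side by side. A hit within 310 to 470 supports your idea. A hit only in a flank, together with a fragment containing that flank that works alone, puts the activity in the flank. With no hits, use further fragments to distinguish redundancy, spacing and folding.

5. Rebuild each hit with scrambled or unrelated sequence of identical length, especially in the flexible connectors. Restored activity indicates a probable spacer, and continued loss means sequence probably matters. Do this even if every deletion along a connector fails. Measure outgrowth and clustering separately, because one connector can provide distance for one and specific contacts for the other.

6. Now shortlist partners that bind the mapped segment. Disrupt different contacts with several small mutations, ideally confirming lost binding in Neuro-2a cells. Outgrowth that persists without binding argues against that candidate, though it does not reveal the real one.

Trust the map when the required segment sits inside the shortest active fragment and the replacements are done. Retest fibroblasts too, since truncations sometimes act in cells that ignore the full protein.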